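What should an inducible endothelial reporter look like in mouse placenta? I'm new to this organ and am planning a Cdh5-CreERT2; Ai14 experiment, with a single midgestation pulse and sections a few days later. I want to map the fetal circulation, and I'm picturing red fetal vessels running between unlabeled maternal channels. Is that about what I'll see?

Best answer: Be ready for red borders around both circulations. After 4-hydroxytamoxifen at E10.5, the E12.5 placenta shows tdTomato in most fetal endothelium and hematopoietic progenitors, but also in three trophoblast populations. These are the invasive cells around decidual vessels, the sinusoidal giant cells and syncytiotrophoblast layer I. The last two border maternal channels, so a map drawn from red alone merges the circulations.

Pulsing at E7.5 also labels trophoblast, including most parietal giant cells. The labyrinth pattern may differ with your dose and timing, so check your own sections.

Stain pulsed Cre-positive and Cre-negative placentas for tdTomato, MCT1 (1:200) and Endomucin (rat antibody, 1:100). Red cells that are MCT1-positive and Endomucin-negative, appearing only with Cre, are labeled trophoblast. Red without Cre is background or leak. Checking only MCT4 would miss the effect, as layer II is unlabeled.

Where endothelium labels well and MCT1-positive cells stay dark, you can trust red linings in those samples. Otherwise, draw the fetal map from Endomucin and score tdTomato inside it.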